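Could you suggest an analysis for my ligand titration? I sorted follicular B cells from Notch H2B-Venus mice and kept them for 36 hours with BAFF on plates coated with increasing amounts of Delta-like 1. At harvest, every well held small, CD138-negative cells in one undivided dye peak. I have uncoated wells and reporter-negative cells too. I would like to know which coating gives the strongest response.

You can rank the coatings by Venus intensity. This reporter becomes misleading when B cells head toward the plasma cell fate, since they are more often dim even at matched division number, or when samples contain marginal zone cells, about half of which start dim despite high Hes1. Your follicular cells stayed at rest, and such cells retain the reporter. Gate live singlets, subtract the reporter-negative median from each well's median, and plot the result against coating concentration. Compare with uncoated wells for each mouse and look for the plateau.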